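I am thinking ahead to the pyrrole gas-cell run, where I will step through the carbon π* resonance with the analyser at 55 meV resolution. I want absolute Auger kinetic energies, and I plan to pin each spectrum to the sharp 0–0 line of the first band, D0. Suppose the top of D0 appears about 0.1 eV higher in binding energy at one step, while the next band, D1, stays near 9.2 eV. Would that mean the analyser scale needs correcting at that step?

An analyser offset would move both bands together, so I shouldn't read it that way. More likely, the top of D0 would no longer be 0–0. That origin can become unidentifiable on pyrrole's carbon resonance, while D1 keeps its outline much better. If I dragged an excited peak back to the origin's position, I would make all my kinetic energies about 0.1 eV too high.

What I need, then, is a comparison spectrum several eV below the resonance, with exactly the same slits and pass energy. I'll lay the resonant traces over it in binding energy, relying on the calibrated photon energies and resisting any urge to line them up. If 0–0 is clear there and gone on resonance, the band has really changed. If I can't see it in either, I should examine my resolution and statistics.

Wherever I can still assign 0–0 confidently, it stays my reference. Elsewhere I'll try the D1 peak, checking that I can measure it at every step and that it hardly moves. Its wander and the precision of its direct binding energy go into my error bar. If that is acceptable, I'll subtract its measured kinetic energy from (hν − 9.2 eV) and add the result to my axis.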